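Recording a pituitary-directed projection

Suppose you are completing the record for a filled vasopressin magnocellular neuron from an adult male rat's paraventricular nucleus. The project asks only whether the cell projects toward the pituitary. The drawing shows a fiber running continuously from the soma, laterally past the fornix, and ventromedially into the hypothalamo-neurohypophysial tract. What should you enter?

These neurons can have several axon-like processes, so counting origins or measuring dendrites requires classifying every process by its whole course. Showing a projection toward the pituitary requires just one continuously traced main axon, which you have.

1. Attach the existing drawing, because its unbroken path ties the fiber in the tract to this soma.
2. Do no further tracing, because the identity of the other processes cannot change the answer.
3. Enter "projects toward the pituitary" and close the record, since that settles the project's question.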